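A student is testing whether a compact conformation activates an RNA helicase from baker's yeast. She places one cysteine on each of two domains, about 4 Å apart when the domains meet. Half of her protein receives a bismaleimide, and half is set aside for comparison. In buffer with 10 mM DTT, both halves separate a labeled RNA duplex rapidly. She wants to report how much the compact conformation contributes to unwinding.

**Question 1. Do the similar rates show that compaction is unimportant?**

No. She should have expected locked behavior from both halves. Neighboring cysteines can oxidize to a disulfide that holds the same shape as the reagent, and 10 mM DTT cannot be relied on to open it. If activities add linearly and the two locks work equally well, a control with locked fraction f limits apparent activation to 1/f. Were f equal to 0.8, even an enormous effect would appear as 1.25-fold at most.

**Question 2. How can she obtain a control that is free to open?**

She first arranges to measure fast reactions, trying 10–500 nM enzyme and sampling within the first minute. She makes a dependable reference by reducing the mutant thoroughly, removing the reductant and adding bismaleimide immediately, since maleimides require free thiols.

The decisive step is to assay this reference, untreated mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The reference's bridge survives, so activity lost solely from untreated mutant implicates a disulfide. Losses in all three suggest general inhibition.

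She also varies incubation time, beginning with 100 mM DTT at pH 8 for 30–60 minutes at room temperature. She adopts the mildest treatment that puts the untreated-to-crosslinked ratio on its low plateau and keeps that concentration in both reactions, because dilution or desalting may permit reoxidation. If her assay cannot tolerate it, she substitutes a single-cysteine variant in the same background, or caps the reduced thiols and uses that variant to check for harm from capping.

**Question 3. What must she verify before reporting?**

She must check the redox state under final assay conditions by acid-quenching, alkylating in denaturant, and using mass spectrometry or a nonreducing gel with oxidized and reduced standards. The suggested incubation is untested, and the disulfide explanation rests on indirect evidence from one helicase.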